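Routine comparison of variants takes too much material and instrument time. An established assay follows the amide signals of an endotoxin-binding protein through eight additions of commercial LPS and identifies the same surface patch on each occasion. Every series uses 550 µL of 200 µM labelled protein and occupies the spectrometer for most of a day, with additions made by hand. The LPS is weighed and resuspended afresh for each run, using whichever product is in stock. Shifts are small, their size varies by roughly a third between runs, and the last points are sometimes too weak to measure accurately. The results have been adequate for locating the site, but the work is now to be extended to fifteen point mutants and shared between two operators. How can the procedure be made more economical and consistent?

Standardise the LPS, the likeliest source of variation, and replace full titrations with two additions in smaller samples.

1. Buy one lot, preferably of the chemotype that worked best. If that is unclear, try smooth LPS on wild type first, since its O-antigen improves dispersal. Disperse the lot once by warming and sonication, freeze single-use aliquots, and agree one thawing and sonication routine.
2. Use 170 µL of 100 µM protein in 3 mm tubes, ideally with a cryoprobe. Three tubes consume under half your present amount.
3. Titrate wild type once under these conditions, starting near 0.1 mg/mL LPS, then choose two subsaturating concentrations that retain measurable peaks.
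4. Premix these and a ligand-free reference for each mutant, and queue SOFAST-HMQC spectra of about 20 to 30 minutes. The reference also checks folding.
5. Compare intensity losses and shifts for fixed residues, including wild type in every batch.

Have both operators run wild type first to establish reproducibility, and reserve full titrations for ambiguous mutants.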